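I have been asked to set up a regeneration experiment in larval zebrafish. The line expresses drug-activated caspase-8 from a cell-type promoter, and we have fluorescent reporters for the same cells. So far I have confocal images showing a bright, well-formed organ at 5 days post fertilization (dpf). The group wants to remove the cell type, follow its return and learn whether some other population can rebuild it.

The question only works if essentially nothing is left, because a few dividing survivors could mask any contribution from progenitors. The images tempt me to dose at 5 dpf, but they show only cells that already use the promoter. A rapidly growing organ probably also holds immature cells that will switch it on after washout. My main decision is therefore the starting age, and I should base it on proliferation.

First, I will give untreated larvae 48-hour EdU pulses at successive ages, find where labeling drops, and pilot an ablation on either side. For ela3l-expressing acinar cells, the drop comes at about 7 dpf, so the schedule would be 5 µM AP20187 from 7 to 9 dpf.

Next, I will collect fish 0, 2, 4, 6 and 8 days after washout, each after 48 hours in EdU. The remaining fraction is treated volume divided by age-matched control volume. I will judge completeness on days 2–4. Dying tissue is still clearing on day 0, and by day 8 complete and incomplete ablations can look alike.

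I will count cells with a nuclear reporter so that debris does not pass for survivors, and confirm loss by qPCR, using ela3l and trypsin for acinar tissue. Cells carrying both reporter and EdU should be nearly absent through day 4. If they are common, I will start later. Extra drug cannot kill a cell that has no caspase construct expressed.

Finally, I need a marker for what the promoter misses. In the pancreas, a ptf1a reporter or carboxypeptidase A stain reveals a handful of ela3l-negative cells in the head. They are the likely source of recovery, although neither that nor the escape mechanism has been confirmed by permanent lineage tracing. The timing rule is untested outside acinar tissue, so my pilot matters.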